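Yeast living on two overlapping halves of an essential gene can look healthy enough to suggest that splitting it costs little. Yet one night without selection can bring back the whole protein, probably because rare cells rebuild the gene and outbreed the rest.

Similarly, after a gene editor is delivered with the toxic carrier polyethylenimine, the edited fraction can shrink although the edit is permanent. Edited cells probably took up the most carrier and fell behind. In both cultures, growth seems to favour whoever escapes a handicap.

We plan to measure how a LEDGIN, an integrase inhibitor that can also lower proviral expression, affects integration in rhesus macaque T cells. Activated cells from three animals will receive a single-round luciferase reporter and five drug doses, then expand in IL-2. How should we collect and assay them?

Here too, unequally handicapped cells multiply before being counted, which lets the less affected take over. Viral expression corresponds to the split gene or carrier, and silencing offers the escape. Controls could lose proviruses while treated cultures keep theirs, making the drug look weak.

In dividing human T cells, reporter-expressing cells appear to be outgrown, so waiting for unintegrated DNA to clear can flatten or invert the dose-response. In macaques this remains a suspicion to check.

1. Validate nested Alu-LTR qPCR, which detects integrated copies, on macaque DNA.
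2. Harvest around day 3, normalize to a single-copy gene, and fit the curve.
3. Repeat around day 7 and divide late by early copies at each dose.
4. If that ratio rises with dose, report late counts only as persisting proviruses.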